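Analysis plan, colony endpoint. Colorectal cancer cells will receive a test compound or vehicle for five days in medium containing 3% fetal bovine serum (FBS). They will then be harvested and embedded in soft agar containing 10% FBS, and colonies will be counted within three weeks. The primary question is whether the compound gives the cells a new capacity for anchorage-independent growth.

Comparing only these arms could mistake a preserved ability for a new one. Anecdotally, untreated LS174T cells grow in agar after culture in 10% FBS but poorly after about five days in 3%, despite 10% in the agar. Other lines may differ. We will therefore include untreated controls from both serum levels, harvested identically and plated at equal viable counts. If they agree, the serum-matched comparison suffices. If the 3% control falls short, we will keep both, add compound in 10% FBS, and report a gain over normal ability only if that arm outgrows the untreated 10% control.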